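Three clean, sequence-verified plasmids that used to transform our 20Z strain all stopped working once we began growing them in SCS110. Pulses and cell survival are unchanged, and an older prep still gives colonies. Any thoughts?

The likeliest cause is lost methylation. SCS110 lacks Dam and Dcm, and electroporation into 20Z can fail completely with unmethylated plasmid, possibly because methylation protects sites the cells would otherwise cut. Sequence verification wouldn't normally reveal the difference.

Put the plasmids back into the strain that made the older prep, or a dam+ dcm+ host such as TOP10. Avoid BL21, which lacks Dcm, since Dam alone doesn't seem to be enough. Compare the new preps with the SCS110 and older preps, using equal DNA amounts and one batch of cells. Restored colonies would confirm the host effect, though not the exact mechanism.

If they still fail, run them uncut beside the older prep to check for nicking or degradation, and try that prep's purification method. Conjugation from S17-1 is a fallback if they carry oriT, though it takes four to five weeks.

Keep SCS110 for digests that need unmethylated DNA, and make the final prep in your original host.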